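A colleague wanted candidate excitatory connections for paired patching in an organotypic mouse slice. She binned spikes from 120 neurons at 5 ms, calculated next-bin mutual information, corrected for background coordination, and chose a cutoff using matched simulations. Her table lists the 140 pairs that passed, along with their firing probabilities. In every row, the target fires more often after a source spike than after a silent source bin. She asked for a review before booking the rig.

The list can go forward as it stands. A mutual information ranking misleads when many of its leading pairs are anticorrelated, with one cell's spike predicting the other's silence. Those pairs are mostly unconnected, but they score well and push up the cutoff needed for a trustworthy list. In that case, one separates the pairs by the sign of their lagged correlation and keeps the positive ones.

Her firing probabilities already settle the matter. For binary bins, a target that is more likely to fire after a spike than after silence is positively correlated with its source at that lag. This holds for every selected pair, so filtering by sign would return the same 140 rows. No anticorrelated pairs are taking up places on the list, and there is no reason to rerun the analysis on their account.

She has dealt with background and chosen her cutoff sensibly. She should book the rig and work down from the highest score, treating each pair as a candidate until patching confirms a synapse.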